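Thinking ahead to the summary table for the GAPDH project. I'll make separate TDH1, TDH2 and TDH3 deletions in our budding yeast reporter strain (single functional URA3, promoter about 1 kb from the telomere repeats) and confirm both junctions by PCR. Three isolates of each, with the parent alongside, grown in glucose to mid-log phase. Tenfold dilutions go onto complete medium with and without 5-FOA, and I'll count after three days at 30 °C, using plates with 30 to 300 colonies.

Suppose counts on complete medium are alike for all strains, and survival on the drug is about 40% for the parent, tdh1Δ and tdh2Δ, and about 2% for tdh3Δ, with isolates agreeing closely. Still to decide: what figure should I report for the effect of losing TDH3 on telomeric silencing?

If the table proved wrong despite correct junctions, matching isolates and equal plating, the likeliest weak step would be equating death on 5-FOA with URA3 expression. Tdh3 is the main GAPDH, and a metabolic change could alter nucleotide pools and make a little Ura3 more lethal. Complete medium would not reveal that. To explain your result, however, it would have to kill 95% of the cells that would otherwise survive. That is possible, but your parent shows substantial silencing at a position where repression is Sir-dependent, and GAPDH has a plausible connection to Sir2 through NAD+. Weaker silencing is the likelier reading. Measuring URA3 RNA would test it independently of the drug.

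The counts could also miss tdh3Δ colonies that grow slowly on 5-FOA. Nineteen of every twenty would have to remain invisible at three days, despite normal recovery on complete medium. That seems unlikely unless you see many pinpoint colonies, and two more days of incubation would show it.

Report a roughly twentyfold reduction in the 5-FOA-resistant fraction, from 40% to 2%, or 0.05 relative to the parent, with tdh1Δ and tdh2Δ both about 1.0. Label the column “telomeric silencing, measured as fraction 5-FOA resistant” and give the spread across isolates. The figure describes how often cells stay repressed enough to form a colony, so it should not be restated as a twentyfold rise in transcription.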